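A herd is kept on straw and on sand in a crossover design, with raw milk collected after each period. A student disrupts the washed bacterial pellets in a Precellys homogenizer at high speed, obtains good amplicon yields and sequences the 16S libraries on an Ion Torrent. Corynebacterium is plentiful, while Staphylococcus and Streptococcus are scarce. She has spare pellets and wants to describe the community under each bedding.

Such profiles arise only from cells that release DNA.

**What might good yields hide?** Beating alone can understate Staphylococcus, Streptococcus and Shannon diversity.

**What should she change?** Before beating, she should apply lysozyme with mutanolysin (37 °C), then proteinase K (55 °C), for 30 minutes apiece. Reports conflict, so she should compare digested and undigested replicates.

**Which speed is right?** Faster need not be better. She should beat a digested whole-cell mock of staphylococci, streptococci, Corynebacterium and Gram-negatives both gently and hard, keeping whichever setting lands nearest its known makeup.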